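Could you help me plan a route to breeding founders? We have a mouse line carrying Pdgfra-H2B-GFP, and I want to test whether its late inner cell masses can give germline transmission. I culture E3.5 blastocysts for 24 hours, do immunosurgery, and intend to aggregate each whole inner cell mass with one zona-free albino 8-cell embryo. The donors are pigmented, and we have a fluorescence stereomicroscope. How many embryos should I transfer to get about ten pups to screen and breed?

The usual approach is to let each pair settle together and transfer whatever cavitates, but with your donors that is likely to waste many embryos. They already have a polarised primitive endoderm face and cannot make trophectoderm. If that face points outward, it remains on the surface where host trophectoderm should form. The blastocyst can still implant, but it will not give you a pup. Your numbers therefore depend on putting the endoderm against the host every time.

1. After immunosurgery, find the GFP-positive layer on each inner cell mass. Orient any that shows a sorted layer, even if its stage is doubtful.
2. Put donor and host in M2 with 300 µg/ml phytohaemagglutinin, keeping them separate for now.
3. Under fluorescence, roll the donor until the green side faces the blastomeres, then nudge them into adhesion. This is the decisive step. Presenting the epiblast may seem better for mixing, but it leaves the endoderm exposed.
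4. Rinse in M2 and culture pairs individually in KSOM under oil. Inspect them in the wells, as a loose donor could turn and reattach.
5. Grow a pilot batch for 48 hours and stain for CDX2. Continuous trophectoderm should surround all donor cells.
6. For production, culture for about 24 hours, reject embryos with GFP on the outer surface, and transfer the rest to the oviducts of day-one pseudopregnant females.
7. Screen pups for pigment, then mate adult chimaeras to albinos and look for pigmented offspring.

Expect roughly a third of properly oriented transfers to reach term, so start with 35 to 40 for ten pups. That estimate rests on limited evidence, and birth guarantees neither chimaerism nor germline transmission. Use your first litters to revise it. Keep your present donor schedule too, because freshly flushed E4.5 donors are untested.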